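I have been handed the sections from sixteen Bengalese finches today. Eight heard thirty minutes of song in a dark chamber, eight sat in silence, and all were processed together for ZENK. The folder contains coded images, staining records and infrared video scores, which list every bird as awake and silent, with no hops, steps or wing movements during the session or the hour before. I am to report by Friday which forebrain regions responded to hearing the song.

What could differ between these groups besides hearing? My first thought is exercise. Song can set half or more of a group of finches hopping, even in darkness, and hopping induces ZENK in the anterior striatum and in tissue beside the song nuclei. When that happens, subtracting silence from playback makes movement areas look auditory. I would then have to restrict the comparison to still birds and see whether enough remained.

But the video scores show no movement in either group, and they cover the preceding hour too. No bird sang or slept. These are already still listeners and still controls, so I will keep all sixteen. A movement term would have nothing to explain, and there are no exclusions to replace.

The ordinary comparison is right. I will measure expression on the coded images, outlining song nuclei separately from their surroundings, and average the sections to get one value per region per bird. Then I will compare eight with eight and report regions with reliably higher expression after playback as hearing-responsive.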